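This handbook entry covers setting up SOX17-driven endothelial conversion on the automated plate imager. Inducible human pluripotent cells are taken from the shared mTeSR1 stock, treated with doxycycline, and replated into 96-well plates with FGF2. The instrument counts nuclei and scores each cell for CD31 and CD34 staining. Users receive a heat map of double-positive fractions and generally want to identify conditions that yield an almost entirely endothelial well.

Users commonly pick the best well from a dose grid, but every well shares the same maintenance history, which can limit them all.

1. Grow the stock in albumin-free E8 for about three passages first, because this can lift purity from around 60% to around 90%.
2. Retain an mTeSR1 culture, because evidence beyond one line is lacking.
3. Induce and image both on the same schedule with identical settings, so that only the earlier medium differs.
4. Bank the consistently better culture before refining doses, because extra FGF2 is unlikely to close the gap.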